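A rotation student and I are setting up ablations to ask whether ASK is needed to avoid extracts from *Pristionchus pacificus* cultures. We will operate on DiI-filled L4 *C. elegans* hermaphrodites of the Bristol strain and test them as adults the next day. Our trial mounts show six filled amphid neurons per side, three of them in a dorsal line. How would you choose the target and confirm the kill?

Most people would open the standard atlas and aim at the front cell of the dorsal line, and that is correct here. The shortcut fails when the atlas is applied to a species in which a different set of neurons fills. In *P. pacificus*, for instance, the front cell is probably ADF, and one must work forward from ADL after tracing its axon. In your experiment, *Pristionchus* supplies only the extract. The worms under the laser are *C. elegans*, whose line runs ASK, ADL, ASI.

Mount the larvae on their sides and locate the line with brief fluorescence exposure. Switch to DIC, find the nucleus of the anterior cell and pulse until it shows damage. Repeat on the other side. Prepare mock-operated worms with the same dye, anesthetic and time on the slide.

After recovery, run the avoidance assay without knowing which worms were operated on. Then stain them again. Keep those in which both ASK cells are gone while ADL and ASI still fill, since lost fluorescence immediately after surgery could simply be bleaching.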